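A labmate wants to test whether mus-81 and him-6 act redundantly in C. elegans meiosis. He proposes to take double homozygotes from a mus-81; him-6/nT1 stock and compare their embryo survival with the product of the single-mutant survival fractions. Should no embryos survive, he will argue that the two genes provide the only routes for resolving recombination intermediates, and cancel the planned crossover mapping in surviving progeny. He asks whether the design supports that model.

The model rests on a zero that this genotype does not always give. From his nT1 stock he should expect no viable progeny, but mus-81; him-6 mothers from an hT2 stock hatch about 15–20% of their eggs. I think nT1 itself is the likeliest source of the difference, although I would not rule out genetic background. However many eggs he counted, he would overstate the interaction and cancel an experiment for which survivors are available.

He should outcross each mutation at least four times and construct mus-81/hT2; him-6 using GFP-marked hT2. He should then score eggs from the non-green offspring of green mothers, because later generations fluctuate in viability. Several generations of propagation and a repeat with another him-6 allele will confirm the survival.

Hatching below the single-mutant product would support overlapping functions, but would not show that these are the only routes. He should report each rate with its balancer, since unbalanced animals might differ again. I recommend basing the redundancy test on the hT2-derived animals and keeping the crossover mapping.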